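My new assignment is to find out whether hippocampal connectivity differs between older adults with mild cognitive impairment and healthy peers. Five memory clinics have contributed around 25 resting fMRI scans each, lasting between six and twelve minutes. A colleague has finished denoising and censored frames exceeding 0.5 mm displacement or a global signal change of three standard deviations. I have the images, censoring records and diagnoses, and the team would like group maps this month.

I should test connectivity against censored-frame count and proportion retained, as well as mean displacement, before making any group map. Mean displacement alone could reassure me falsely. It describes only the frames that survived, so someone missing much of their scan can look perfectly typical while contributing unreliable connectivity.

I will start by extracting those three values for everybody, averaging displacement over retained frames. Next I will fix 1,000 random grey matter voxels, calculate connectivity for every pair, and correlate each connection with each value across participants. These QC-FC correlations stay within clinics, because pooling could mix in site differences.

For a chance reference, I will permute each value among participants many times and redo the correlations. My score is overlap = ∫ min(observed density, null density) dr. Every clinic should exceed 95% on all three, however good motion looks by itself.

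Any failure sends me back to the denoising and the individual scans. I expect each person's connectivity histogram to peak near zero with a slightly positive mean. I will exclude corrupted images and normalisation failures I cannot repair. From our sample's quartiles and interquartile range, I will also exclude retention below Q1 − 3 × IQR and motion above Q3 + 3 × IQR. Proportion is the fair measure of loss here, since twelve-minute scans have more frames to lose.

Then I repeat the three tests. If one remains low, I can remove the person with the poorest retention, recompute, and continue only until all pass. Needing many removals would tell me to change the denoising instead.

I will freeze these decisions before comparing diagnoses and report every overlap before and after exclusions. The target is conventional, and trimming towards it is not independent validation. A pass suggests little widespread linear association with these measures, but it cannot prove that my hippocampal result is unbiased.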